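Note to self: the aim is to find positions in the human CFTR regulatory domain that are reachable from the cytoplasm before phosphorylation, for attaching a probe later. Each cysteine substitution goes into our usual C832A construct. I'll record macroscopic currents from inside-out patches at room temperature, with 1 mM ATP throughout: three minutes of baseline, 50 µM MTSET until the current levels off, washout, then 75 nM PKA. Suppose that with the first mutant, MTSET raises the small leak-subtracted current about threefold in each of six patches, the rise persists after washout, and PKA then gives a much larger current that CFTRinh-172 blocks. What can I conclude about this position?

A threefold rise in all six patches is unlikely to be chance, and persistence after washout fits covalent modification better than a reversible effect of a charged reagent. The baseline current is small, so leak subtraction could distort the ratio, but seal deterioration should not repeatedly coincide with MTSET and then level off. Rundown would go in the opposite direction, and ATP is constant throughout.

The large PKA response and its block by CFTRinh-172 show that the patches contain functional CFTR that was mostly inactive beforehand. They do not strictly identify the earlier current, although CFTR is its most plausible source. Some phosphorylation could survive excision, so the state I am testing is best described as preceding added PKA.

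The harder question is which cysteine reacted. C832A removes one reactive cysteine from the regulatory domain, but human CFTR has eighteen, so seventeen native ones remain, many in cytoplasmic regions that include the nucleotide-binding domains. Attaching a positive charge to one of them could plausibly loosen the restraint on unphosphorylated channels. That would also produce a reproducible, persistent rise followed by further activation with PKA. Our routine use of this background does not establish that it is silent under these conditions, since an effect this small in absolute terms could go unnoticed in phosphorylated channels.

More mutant patches would not separate these explanations. Reversal by DTT would not either, because it would remove the adduct from native and introduced cysteines alike. What separates them is whether the response requires the substitution, and nothing described so far tests that. The distinction matters because a native site could make every position in the scan look accessible.

My reading is that MTSET very probably modifies a thiol reachable from the cytoplasmic side before added PKA, but I cannot yet assign that thiol to this position. Before choosing it for a probe, I will run the C832A parent through the identical protocol, interleaved with the mutant, and compare the MTSET increments as fractions of each patch's PKA current. A flat parent response would make me reasonably confident that the position is accessible, whereas a similar rise would leave its accessibility unknown.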